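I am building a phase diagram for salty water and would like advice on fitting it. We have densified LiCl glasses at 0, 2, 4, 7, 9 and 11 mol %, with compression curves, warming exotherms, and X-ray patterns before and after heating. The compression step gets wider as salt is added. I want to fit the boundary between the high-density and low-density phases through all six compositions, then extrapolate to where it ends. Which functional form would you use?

Decide which compositions belong on that boundary before choosing a function. Your saltier glasses may just densify under load and relax once they become mobile. That also yields a step, an exotherm and a displaced halo, and fitting such points would give a meaningless endpoint.

1. Pressure-anneal all six, plus a more concentrated standard, so that the dense states' glass transitions become visible.

2. Heat each through its first exotherm only, anneal for 30 minutes around 128 K, cool, and measure again.

3. Keep compositions whose dense state has a distinct transition, around 120 K at 30 K/min, below that of the expanded state. Do not discard one merely because its rescan has a large 140 K step.

4. Mark as relaxing those that lack the lower transition and show the standard's large step both times.

5. Cross-check by diffraction in 2 K increments, expecting a jump with coexisting halos from the retained samples. Leave conflicts unassigned.

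Fit only the retained points, and bracket the limit between neighboring compositions. Reported limits differ among labs and routes, from roughly 5 to 10 mol %, so establish yours directly.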